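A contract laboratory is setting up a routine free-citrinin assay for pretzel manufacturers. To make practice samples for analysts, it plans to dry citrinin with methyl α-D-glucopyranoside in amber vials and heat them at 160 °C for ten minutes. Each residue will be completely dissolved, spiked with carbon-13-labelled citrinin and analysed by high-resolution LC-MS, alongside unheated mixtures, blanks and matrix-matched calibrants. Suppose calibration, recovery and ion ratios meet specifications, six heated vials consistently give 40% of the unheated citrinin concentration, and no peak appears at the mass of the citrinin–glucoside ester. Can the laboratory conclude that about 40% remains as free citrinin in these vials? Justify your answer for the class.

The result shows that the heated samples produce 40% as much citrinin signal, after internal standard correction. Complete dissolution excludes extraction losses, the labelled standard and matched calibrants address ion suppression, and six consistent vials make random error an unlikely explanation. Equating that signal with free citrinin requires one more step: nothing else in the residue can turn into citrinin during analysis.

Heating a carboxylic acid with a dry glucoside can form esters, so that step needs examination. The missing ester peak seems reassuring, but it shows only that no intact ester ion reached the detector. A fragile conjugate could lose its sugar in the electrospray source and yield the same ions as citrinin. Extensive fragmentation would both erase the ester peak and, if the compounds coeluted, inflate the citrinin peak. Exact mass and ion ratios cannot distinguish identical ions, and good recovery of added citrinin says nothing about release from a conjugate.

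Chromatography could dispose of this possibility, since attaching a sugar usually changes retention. What would have to be true for it to survive that separation? Source fragmentation happens after the column, so the conjugate would have to form in quantity, elute with citrinin despite carrying a sugar, and break up so completely that no parent ion remained. Nothing observed points to any of these. Release before injection is no more persuasive, since the residue is simply dissolved, with no alkaline or enzymatic step described that would cleave an ester.

Does the missing 60% need explaining first? It may have degraded or formed products of other masses, and one absent peak cannot tell us which. But the surviving citrinin is measured directly against its labelled standard, with acceptable calibration, recovery and ion ratios. The fate of the remainder never enters that calculation. Nor does it matter whether the glucoside behaves like pretzel starch, because the claim concerns only these vials.

Yes, the laboratory can conclude that about 40% remains as free citrinin relative to the unheated mixtures, and can prepare its practice samples as planned.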